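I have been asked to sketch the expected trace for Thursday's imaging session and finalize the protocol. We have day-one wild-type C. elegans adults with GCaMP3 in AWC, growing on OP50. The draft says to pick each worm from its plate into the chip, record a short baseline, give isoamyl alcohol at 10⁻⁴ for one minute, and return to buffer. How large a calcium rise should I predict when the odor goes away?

My instinct is to draw the familiar removal peak, a little smaller because these worms have just eaten. But that peak belongs to food-deprived animals. Feeding can effectively switch it off, so a scaled-down version would be wrong by essentially its whole height. For the draft as written, I predict a roughly flat mean, with ΔF/F₀ near zero.

The mechanism is unsettled and results differ between labs, so I need to check this on our rig.

First, I will add a hold on a food-free plate. I will log the time from leaving the lawn to stimulation, including time in the chip, and match it across groups.

I don't know how long is enough. I will pilot 0, 15, 30, 60 and 120 minutes, using separate worms for each, and keep the shortest interval that gives reliable responses. The immediate group also tests my prediction.

I need odor-free recordings too, since prolonged starvation can increase spontaneous AWC transients. In larvae that happens by about two hours, which doesn't tell me when adult odor responses appear.

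I will image at least ten animals per condition and calculate ΔF/F₀ = (F − F₀)/F₀, taking F₀ from a fixed baseline window. Individual post-removal peaks go beside the mean, with buffer-only switches analyzed identically, because even noise has a positive maximum.

If the fed traces are flat, I will run starved wild type in the same session. A response there clears both the indicator and the delivery. Going up to 10⁻³ is unlikely to rescue fed worms.

If we add mutants, each genotype gets tested fed and starved. Animals lacking CMK-1 respond in both states, and that loss of feeding control could pass for greater sensitivity.

Finally, I will describe a flat trace as no detectable response to this pulse. It would not show that the worms cannot smell.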